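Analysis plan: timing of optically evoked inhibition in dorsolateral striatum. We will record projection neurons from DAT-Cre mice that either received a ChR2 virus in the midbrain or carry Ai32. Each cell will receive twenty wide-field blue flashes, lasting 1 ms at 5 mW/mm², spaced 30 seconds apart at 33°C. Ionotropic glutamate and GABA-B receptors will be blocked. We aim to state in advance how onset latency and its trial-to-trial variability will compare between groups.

Adding the same interval to every onset changes the average without changing the spread. Under strong illumination, weakly expressing axons plausibly fire later but still reliably. We therefore predict longer latency in Ai32 mice and equally low, overlapping jitter values in both groups. Scaling jitter up with latency would overestimate it.

For each cell, we will calculate the mean and standard deviation of single-sweep latencies. Each measure will receive its own Mann–Whitney test and confidence interval. Because supporting evidence is modest, the jitter interval will show how large a difference remains possible.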